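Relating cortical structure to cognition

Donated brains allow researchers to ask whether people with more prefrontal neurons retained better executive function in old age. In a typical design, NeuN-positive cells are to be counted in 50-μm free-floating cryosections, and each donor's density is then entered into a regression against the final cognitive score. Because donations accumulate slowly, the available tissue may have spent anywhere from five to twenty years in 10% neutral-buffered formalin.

The regression is meaningful only if the counts reflect neurons, and here that depends chiefly on the antibody. Rabbit monoclonal ab177487, although effective after one year of fixation, yields nearly empty sections across this storage range. No statistical adjustment can recover cells that were never seen.

Begin instead with mouse monoclonal ab104224, which labels numerous neurons throughout the range. Sections are heated in 10 mM sodium citrate containing 0.05% Tween 20, pH 6.0, for 20 minutes in a boiling bath and cooled on ice. An 18-hour room-temperature incubation at 1:5,000 precedes biotinylated anti-mouse IgG, avidin-biotin complex and 10 minutes of development in glucose oxidase-nickel-DAB.

Because laboratories obtain different results, first compare it with the house antibody on the longest-fixed cortex, including briefly fixed and no-primary controls. Adopt it if it reveals more neurons.

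Storage still influences a working stain. NeuN, Nissl and Iba1 weaken while GFAP can strengthen, so no common correction serves them all. Estimate the association by comparing higher-scoring and lower-scoring donors matched for years in formalin.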